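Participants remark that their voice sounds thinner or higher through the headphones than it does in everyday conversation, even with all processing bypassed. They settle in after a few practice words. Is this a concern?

No, this is normal. People usually hear themselves partly through bone conduction, which favors low frequencies. A microphone picks up only the airborne sound, so headphone feedback seems thinner or higher, much as a recording does, even though the pitch is unchanged. Settling in after a few words is what you'd hope for.

I'd carry on, with three small habits:

1. Tell everyone beforehand that their voice may sound like a recording, without mentioning any manipulation.
2. Give everyone the same 10 to 20 practice words before the baseline, so that settling in stays out of your data.
3. Keep microphone distance, headphone fit and gain constant across conditions, so that the difference in timbre is constant too.

I wouldn't add equalization to make it sound natural, since the right correction differs between people. It's only worth investigating if someone reports an echo or a hollow, robotic sound, in which case measure the delay and check that direct monitoring isn't being mixed with the software output.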